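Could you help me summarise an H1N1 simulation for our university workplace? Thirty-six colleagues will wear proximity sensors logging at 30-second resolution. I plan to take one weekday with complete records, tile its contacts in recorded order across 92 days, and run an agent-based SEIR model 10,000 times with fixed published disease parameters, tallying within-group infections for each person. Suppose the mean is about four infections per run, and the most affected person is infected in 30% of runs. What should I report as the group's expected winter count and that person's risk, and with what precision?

Consider what the virus encounters in this simulation. After incubating, it has several infectious days in which to reach another host. In a real workplace, those days bring changing meetings, absences and often a weekend. In the tiled record, its host meets exactly the same people for the same durations every day. A chance two-hour conversation becomes a daily appointment, while a regular collaborator who happened to be away is never encountered.

This matters most for individual risk. The most affected person may simply have had an unusually sociable day, now repeated 92 times. Daily contact time can easily vary severalfold, enough to change both the 30% and who ranks first. The group count is also affected, because long contacts can join into persistent transmission routes. In addition, replacing about 26 weekend days with working days raises workplace exposure by roughly 40%, before allowing for holidays. Choosing a day with complete records may further favour high attendance. Overestimation is therefore likelier, although a quiet day or repeated exposure of the same few partners could pull the count down.

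The 10,000 runs sample none of this uncertainty. They give a Monte Carlo standard error of about 0.5 percentage points on the 30%, and one hundredth of the between-run standard deviation on the mean. Another weekday could shift both results far more, and fixed disease parameters omit further uncertainty.

Neither figure should therefore be reported as a winter expectation. The supportable statement is that repeating this particular weekday produced about four within-group infections per run and a highest individual risk of about 30%, under the chosen parameters. No defensible winter interval can be obtained from that one day. For a seasonal estimate, use the full contact record if available, or resample many recorded days or whole weeks with weekends preserved. Then vary transmissibility and the introduction rate, and report the resulting range, including how often that person remains the most affected.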